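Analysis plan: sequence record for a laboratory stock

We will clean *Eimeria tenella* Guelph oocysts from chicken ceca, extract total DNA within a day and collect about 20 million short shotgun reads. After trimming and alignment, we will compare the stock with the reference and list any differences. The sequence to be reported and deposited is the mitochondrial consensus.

Extraction will proceed without a storage period. Newly harvested cecal oocysts can return too few parasite reads for good nuclear coverage, which is why nuclear projects call for about five weeks of agitation in 2% w/v potassium dichromate at 21 °C. Our target is the mitochondrial consensus, for which roughly 15 million reads from fresh material are enough. The planned 20 million exceed that requirement. We will therefore sequence the fresh extract, align the reads to the mitochondrial reference, inspect coverage as usual and call the consensus.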